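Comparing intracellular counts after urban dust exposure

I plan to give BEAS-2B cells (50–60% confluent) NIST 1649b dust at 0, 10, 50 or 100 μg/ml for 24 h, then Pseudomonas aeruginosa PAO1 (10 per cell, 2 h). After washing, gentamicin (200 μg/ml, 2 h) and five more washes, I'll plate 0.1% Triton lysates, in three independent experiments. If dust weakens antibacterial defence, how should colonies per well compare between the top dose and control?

I'm counting bacteria that entered cells and stayed alive while gentamicin killed those outside, so weaker defence should raise the count. My first concern is whether dust removes enough cells to reverse that. Assuming a 24-well format, I have roughly 100,000 cells receiving a million bacteria, and the top dose in 0.5 ml supplies about 25 μg/cm². For urban dust over 24 h, I'd expect stress and modest cell loss, roughly 10–30%, rather than destruction of the culture. Dead cells wash away or admit gentamicin, so their loss lowers colony counts. To erase a twofold rise per cell, I would have to lose half the cells. A 20% loss would still leave a 1.6-fold rise per well, and the accompanying 25% increase in bacteria available per cell would mostly just offset the missing cells.

Could leftover dust soak up the gentamicin and spare extracellular bacteria? That well receives 50 μg of dust and 100 μg of antibiotic. Even if all the dust survived washing and bound a generous tenth of its weight, about 190 μg/ml would remain, against an inhibitory concentration of a few μg/ml for PAO1. The drug won't run out, two hours allows extensive killing, and five washes should make carryover into the lysate negligible.

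If roughly 0.1–1% of the inoculum ends up protected inside cells, I'd recover 1,000–10,000 colonies per control well. That is easy to count after dilution and well below one bacterium per cell, leaving plenty of room for an increase.

If dust weakens antibacterial defence, I therefore expect more colonies per well at 100 μg/ml than in the control, with the lower doses probably in between. Modest toxicity would be more likely to trim that increase than to create or reverse it.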